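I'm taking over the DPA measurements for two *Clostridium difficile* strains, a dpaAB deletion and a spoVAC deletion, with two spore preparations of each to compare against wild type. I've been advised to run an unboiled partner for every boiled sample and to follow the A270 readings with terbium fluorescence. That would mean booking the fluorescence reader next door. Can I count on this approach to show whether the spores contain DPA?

Yes. Terbium fluorescence eliminates the false signal and clearly separates these mutants from wild type. The unboiled partner lets me remove whatever absorbance the two aliquots share, and it shows me how much background there is.

I need this because both mutants contain almost no DPA, yet their supernatants can absorb strongly at 270 nm. Before boiling, some preparations read well above wild type, and boiling hardly moves them. With only a buffer blank, I could report DPA that isn't there. The absorbing material hasn't been identified, but I don't need to know what it is to get the answer.

Here is what I'll do.

1. I'll take two equal aliquots from every preparation, wild type included, each with about 2 × 10^7 spores in 1 ml of buffer. Background varies between preparations, so even two batches of one strain can't share a control.
2. I'll boil one aliquot for an hour and leave the other at 37°C for that hour.
3. I'll pellet the spores, save the supernatants and read their A270.
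4. I'll subtract each unboiled value from its boiled partner and keep both originals in my table. A high unboiled reading or a small rise is a warning I want to see.
5. I'll add 10 µl of each of those supernatants to 115 µl of 1 mM Tris and 150 mM NaCl, once with 800 µM terbium chloride and once without.
6. After 15 minutes, I'll excite at 270 nm, read emission at 545 nm and subtract the reading without terbium. For absolute amounts, I'll include DPA standards in the same buffer.

If wild type fluoresces strongly after boiling and a mutant barely does, I'll report that mutant as having little DPA, however high its A270. I'm booking the reader for the same day as the boil.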